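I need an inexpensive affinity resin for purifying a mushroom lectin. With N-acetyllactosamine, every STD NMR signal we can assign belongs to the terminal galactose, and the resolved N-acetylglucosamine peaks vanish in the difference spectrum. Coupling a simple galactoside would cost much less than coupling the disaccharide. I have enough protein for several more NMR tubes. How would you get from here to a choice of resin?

Spend that protein on three matched samples: N-acetyllactosamine, its β1,3 isomer lacto-N-biose, and methyl β-galactoside. Your present spectrum cannot justify dropping N-acetylglucosamine. Its hydroxyl hydrogen bonds are not directly visible in D2O, and its resolved protons may point away from the protein. Losing just 1.4 kcal/mol of binding energy weakens affinity about tenfold, which could leave your lectin in the flow-through.

Give each tube 30 µM lectin and 2 mM sugar, and saturate for 2 s at 288 K. For each resolved proton, divide the difference intensity by the off-resonance intensity. Leave crowded peaks undetermined.

Binding by all three means that galactose is enough for recognition. Binding by the original disaccharide alone argues for keeping both sugars and their linkage. Failure of just the galactoside suggests additional contacts available in either disaccharide, whereas failure of just lacto-N-biose suggests a clash.

A blank spectrum means only that binding was undetectable at that concentration, and very slow release can also cause one. Measure the candidates' affinities by an independent titration before making the resin.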